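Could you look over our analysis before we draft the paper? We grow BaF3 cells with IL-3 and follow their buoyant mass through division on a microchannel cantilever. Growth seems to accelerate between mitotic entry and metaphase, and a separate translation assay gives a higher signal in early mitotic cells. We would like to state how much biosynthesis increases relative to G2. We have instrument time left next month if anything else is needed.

The usual approach is to read the mass slope as biosynthesis and cite translation as confirmation. Its flaw is that cells also swell at mitotic entry, and incoming solutes can add enough mass to steepen the slope. Translation may rise concurrently without accounting for the excess. Use next month to remeasure with swelling inhibited.

1. Weigh cells roughly once a minute in vehicle or the sodium–proton exchange inhibitor EIPA. Begin with 10 µM, added one to four hours before mitosis and kept present.
2. Adjust the dose until volume or density shows suppressed swelling with G2 growth intact. Verify entry timing independently if your marker depends on swelling.
3. Fit mass against time for G2's last 30 minutes and mitosis's first 15. Divide each slope by the mean mass in its window. Check with sliding fits of 4–10 minutes that you stop before the slowdown approaching metaphase.
4. Compute each cell's mitotic-to-G2 ratio. Subtract the mean EIPA ratio from the mean vehicle ratio to estimate the swelling-associated part.
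5. Pulse both conditions with O-propargyl-puromycin for ten minutes. Identify prophase cells as positive for phospho-histone H3 and cyclin A, and normalise to G2 cells in the same sample. Do not enrich by mitotic arrest, which suppresses growth.

The last step decides what you can claim. With translation unchanged, the inhibited rate is your better proxy for net biosynthesis. If the excess disappears, describe it as swelling-associated and present translation separately. If it survives verified inhibition, increased biosynthesis is more plausible. If EIPA lowers translation too, you cannot separate the contributions. Expect the near-zero accumulation around anaphase to remain, since swelling does not cause it.

The supporting evidence is slim, and ion uptake is only a proposed mechanism. EIPA also alters intracellular pH and macropinocytosis, and this control does not correct for secretion. Never substitute a fixed percentage for your own measurement.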